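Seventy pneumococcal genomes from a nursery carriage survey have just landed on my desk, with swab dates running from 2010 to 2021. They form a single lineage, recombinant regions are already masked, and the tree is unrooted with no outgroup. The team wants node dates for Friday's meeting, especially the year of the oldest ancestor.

The root is the decision that matters here. I'll give treedater the unrooted tree, swab dates and alignment length, and let it find the root while dating. BactDating or LSD could do likewise.

Letting TreeTime or rtt root it by regression would treat related genomes as independent points. That misplaces roots often enough for perhaps one clocklike dataset in three or four to fail diagnostics, while joint fitting rarely fails. The evidence is only simulated, so before Friday I'll simulate substitutions on my dated tree and compare them with the observed branch lengths.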